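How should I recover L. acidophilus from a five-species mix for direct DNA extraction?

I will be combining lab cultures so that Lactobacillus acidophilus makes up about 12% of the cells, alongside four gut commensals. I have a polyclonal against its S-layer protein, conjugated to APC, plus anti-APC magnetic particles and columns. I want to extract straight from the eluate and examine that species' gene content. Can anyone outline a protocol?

The important addition to the usual protocol is a warm trypsin-EDTA incubation before the column. With column washes alone, other live species end up in the eluate even though the antibody is very selective, and you would read their genes as belonging to L. acidophilus.

Label with your antibody and wash off the surplus. Bind the particles, then wash in magnetic separation buffer for 5 minutes at 13,000 × g. **Resuspend in 0.25% (w/v) trypsin-EDTA and leave at 37 °C for 15 minutes.** Now load, wash and elute normally. The lactobacilli remain APC-positive, and few are lost to the flow-through.

The unwanted cells are probably attached to the target by proteins that trypsin cuts, but it is the complete treatment that is known to help, so keep the temperature and buffer replacement as written.

With cultured cells at your abundance in a defined mix, expect a nearly pure eluate. Put both fractions through the cytometer, check the eluate on plates and by 16S sequencing, and proceed to gene analysis once those confirm its purity.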